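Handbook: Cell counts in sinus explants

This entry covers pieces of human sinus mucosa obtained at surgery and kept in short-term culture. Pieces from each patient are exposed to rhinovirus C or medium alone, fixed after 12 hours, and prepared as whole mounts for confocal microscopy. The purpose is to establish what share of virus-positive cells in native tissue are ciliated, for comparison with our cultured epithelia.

Identify ciliated cells by nuclear FOXJ1, and treat their cilia as a separate observation. Infection can disperse apical acetylated α-tubulin by 12 hours while FOXJ1 remains, so a tuft count can miss the very cells of interest.

1. Stain nuclei, dsRNA (J2, IgG2a, 1:1000) and FOXJ1 (2A5, IgG1, 1:200), confirming these dilutions in tissue. Both primaries come from mouse and need isotype-specific secondaries. Finish with directly conjugated anti-acetylated tubulin. Do not substitute CDHR3, which declines during infection.
2. Fix the FOXJ1 cutoff by comparing tufted and untufted cells in the same patient's control piece, so that infection cannot influence it.
3. Image the whole epithelial depth, with slices no more than 1 µm apart. Trace dsRNA to its own nucleus in side views, because it sometimes forms a peripheral ring with the nucleus pushed apically.
4. Enter FOXJ1-positive cells as ciliated even when bare. In another column, enter tubulin as apical, dispersed or absent, which preserves the evidence of damage.
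5. Enter cells without either marker as non-ciliated. An unmistakable tuft without FOXJ1 counts as ciliated but gets a flag, since many such cells would suggest that FOXJ1 is unstable. Tally untraceable cells separately.
6. For each patient, calculate ciliated infected cells ÷ scorable infected cells. Recalculate from tufts only, because the gap shows what that criterion misses.
7. Compare how often FOXJ1-positive cells lack tufts in infected cells, uninfected neighbors and control pieces. Immature cells also express FOXJ1, but an excess among infected cells, particularly with dispersed tubulin, points to damage.

Do not skip the last step. The evidence rests on one genotype in cultures from few donors, other laboratories report mixed results, and explants may behave differently. Neither count captures shed cells, and missing staining does not prove that cilia have fallen off.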